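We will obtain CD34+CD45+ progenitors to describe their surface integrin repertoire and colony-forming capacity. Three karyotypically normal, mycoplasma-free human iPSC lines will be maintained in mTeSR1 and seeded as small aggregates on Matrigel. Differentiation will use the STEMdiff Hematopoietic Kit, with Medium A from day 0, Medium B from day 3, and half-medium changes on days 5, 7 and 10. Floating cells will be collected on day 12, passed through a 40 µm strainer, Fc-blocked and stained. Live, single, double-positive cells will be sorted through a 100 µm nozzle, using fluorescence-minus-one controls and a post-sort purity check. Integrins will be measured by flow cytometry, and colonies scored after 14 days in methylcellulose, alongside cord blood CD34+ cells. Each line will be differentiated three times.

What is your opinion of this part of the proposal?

We can trace a progenitor from the adherent layer to the methylcellulose dish. It emerges from endothelium-like cells, rounds up and drifts into the medium, where it may spend several days. Could feeding throw it away? Some cells may be lost, but half-medium changes are gentle, and most floating cells settle near the bottom. Could it mature while waiting? Some will, but day 12 is the intended harvest for this kit, and sorting for CD34 and CD45 together removes most mature cells and residual endothelium.

Collection is where we would usually worry about integrins, because proteases can damage surface epitopes. Here the cells are already floating and only pass through a strainer, so that concern falls away. We do leave behind attached progenitors, which may carry different integrins. That would matter for a claim about every progenitor in the well, but the proposal clearly defines the population it collects.

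Next the cell sits in staining buffer and travels through the sorter. Chilling and divalent cation levels can alter integrin conformation, but we are describing which integrins are present, without measuring activation or adhesion. Fc blocking, viability gating and fluorescence-minus-one controls address the likely staining errors. A 100 µm nozzle is suitably gentle, and colony growth in methylcellulose depends mainly on supplied cytokines, so bound antibodies are unlikely to distort it much.

Once plated, the cell has 14 days to show what it can make. These progenitors may resemble embryonic blood cells and give fewer or different colonies than cord blood does. That is part of the description we want, and cord blood confirms that the assay supports growth. Colonies would not establish engraftment, but nobody is claiming that they do.

I would go ahead as planned, and I am fairly confident in that judgement. Yields may vary between lines, but none of these handling steps poses a substantial risk of misrepresenting the integrins or colony-forming capacity of the harvested cells.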